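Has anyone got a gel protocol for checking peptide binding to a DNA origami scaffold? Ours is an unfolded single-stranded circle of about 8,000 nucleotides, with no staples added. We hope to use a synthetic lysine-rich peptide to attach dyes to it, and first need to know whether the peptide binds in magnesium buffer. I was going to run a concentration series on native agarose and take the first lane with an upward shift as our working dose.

Allow for a downward shift as well, and include a digestion control. On dilute M13 circles in magnesium, the HIV-1 protein NCp7 pulls the DNA into compact particles that move faster than naked circles in 1% agarose. Smears behind the band and signal in the wells come from aggregation. That behaviour cannot be assumed for your peptide, but if it applies, your rule could skip the individual complexes and select a dose that clumps the scaffold.

Start with scaffold at 1 ng/µL, roughly 3 µM nucleotides. Make up the reactions in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT, using a broad peptide series that runs from zero through saturation. Give them all 30 minutes at 37 °C.

Next, remove half of each reaction, including the zero, and treat it with SDS and proteinase K. Load treated and untreated portions on a 25 cm gel of 1% agarose in 0.5× TBE. Run at room temperature at 3 V/cm for 17–18 hours and stain afterwards. Whether this overnight run beats other formats is untested.

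Compare every lane with the free scaffold, looking in both directions and listing smears separately.

- If a faster band goes back to the free position on treatment, it is a real shift. Describing it as compacted requires a size measurement by light scattering.
- If it remains fast, look into degradation or persistent refolding of the scaffold.
- If you see only slower bands, use retardation under these conditions.
- If you see only trailing smears or bright wells, lower both concentrations by the same factor and rerun.
- If all lanes match, try another binding method, such as fluorescence anisotropy, since shrinking can offset slowing.

Choose your working dose from lanes with a distinct, reversible shift in either direction and little material in the well.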